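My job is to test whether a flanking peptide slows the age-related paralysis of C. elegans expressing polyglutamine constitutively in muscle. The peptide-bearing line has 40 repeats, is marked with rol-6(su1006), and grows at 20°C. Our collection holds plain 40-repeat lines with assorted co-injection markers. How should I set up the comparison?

Each of these lines comes with a passenger gene. If passengers differ between groups, their effects on the readout become inseparable from the intended change.

Mine is rol-6, which has a record. With inducible muscle Aβ, Rollers paralyze later than strains with the same construct and an intestinal GFP marker, despite their awkward movement. The cause is unknown, so for constitutive polyglutamine I have only a suspicion. If it carries over, I could credit an inert peptide with protection.

I'll therefore pick a plain 40-repeat Roller with the same promoter and background, and score both lines together, using over 100 worms each in three runs. Adding a plain GFP-marked line should show whether there is an offset here too, but I'll judge the peptide only by time to 50% paralysis in Roller against Roller.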